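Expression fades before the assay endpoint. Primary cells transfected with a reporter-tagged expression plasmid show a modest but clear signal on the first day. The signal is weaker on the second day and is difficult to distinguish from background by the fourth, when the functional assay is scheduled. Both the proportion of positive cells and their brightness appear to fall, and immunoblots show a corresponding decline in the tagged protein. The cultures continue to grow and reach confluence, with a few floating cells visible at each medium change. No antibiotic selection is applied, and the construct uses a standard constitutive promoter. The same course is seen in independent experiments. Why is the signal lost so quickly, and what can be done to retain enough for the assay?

This is most likely the normal course of transient expression in dividing cells. The plasmid is not replicated, so it is diluted and degraded while untransfected cells fill the dish. Promoter silencing, especially of CMV, may add to this. Loss of expressing cells through toxicity is less likely, as a few floaters are normal.

The simplest fix is to shorten the interval. Assay at 24 to 48 hours or, if the cultures need four days to mature, transfect on day two or three. Seeding more densely and lowering serum after transfection will also slow dilution, if the assay tolerates it.

To separate the causes, transfect the construct alongside a reporter-only plasmid with the same promoter, and count positive cells per well daily. Similar fading in both indicates dilution or silencing, and an EF1α or CAG promoter may help with the latter. Faster loss of the construct suggests an unstable protein or, if positive cells round up and detach, a toxic one, which calls for less DNA or inducible expression.

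If expression is needed throughout all four days, use lentivirus, which integrates and survives division, or adenovirus for cells that divide slowly. Repeating the transfection on day two is a fallback, but it stresses primary cells and needs a matched vector control.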